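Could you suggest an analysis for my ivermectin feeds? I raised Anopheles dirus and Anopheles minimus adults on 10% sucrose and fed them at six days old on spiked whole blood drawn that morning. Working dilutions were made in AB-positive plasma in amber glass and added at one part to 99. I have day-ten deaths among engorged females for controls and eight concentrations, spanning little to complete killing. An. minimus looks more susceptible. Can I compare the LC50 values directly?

Yes, fit the two curves and compare them as usual.

Such comparisons become misleading when plasma is the meal itself. Relative to whole blood, it makes ivermectin less lethal to An. dirus and more lethal to An. minimus, which exaggerates a gap like yours. Your females drank fresh whole blood, and the small plasma addition merely carried the drug. Your sugar diet raises no concern either. The An. dirus LC50 becomes inflated with prolonged multivitamins, which is why people who supplement in hope of better survival should stop 48 hours after emergence.

1. Tabulate deaths and engorged totals by species, concentration and replicate, including the controls.
2. For each species, fit mortality = b + (1 − b) × C^h / (LC50^h + C^h), where C is concentration, b is baseline mortality and h is the slope.
3. Inspect the fits and the agreement among replicates.
4. Report both LC50 values and their ratio, with confidence intervals.

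If the ratio's interval excludes one, report that these colonies differ in susceptibility. You need no meal correction or additional feeds.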